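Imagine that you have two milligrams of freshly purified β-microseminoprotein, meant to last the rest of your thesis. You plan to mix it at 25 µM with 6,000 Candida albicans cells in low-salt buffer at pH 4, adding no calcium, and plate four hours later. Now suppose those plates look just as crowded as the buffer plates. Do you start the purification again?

Hold on to that tube. This protein can look dead in exactly that assay and then kill when you add EDTA. You left calcium out, yes, but that doesn't make your sample metal-free, though we can't say from these plates that a metal is to blame. So repeat your two conditions and add two more: 25 µM protein with 25 µM EDTA, and that much EDTA by itself, to see whether the chelator kills. If only the mixture kills, keep your protein for experiments that tolerate EDTA, and say in your thesis that it needs it.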